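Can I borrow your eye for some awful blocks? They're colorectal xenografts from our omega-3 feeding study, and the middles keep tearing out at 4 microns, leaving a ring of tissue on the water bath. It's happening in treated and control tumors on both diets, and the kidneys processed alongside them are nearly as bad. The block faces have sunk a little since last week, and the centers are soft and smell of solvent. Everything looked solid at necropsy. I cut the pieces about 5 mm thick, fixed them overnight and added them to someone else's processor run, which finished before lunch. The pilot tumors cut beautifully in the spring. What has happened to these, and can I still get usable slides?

Your blocks are almost certainly underprocessed, and most should be recoverable. A run finishing before lunch was probably a biopsy program, too short for 5 mm tissue. Wax never replaced the solvent in the centers, which are shrinking as it evaporates. Marginal fixation may have contributed, but the bad kidneys argue against tumor necrosis. Compare the run log with your spring program, and ask whether the reagents were overdue for changing.

Try rescuing one kidney first. Melt it out, slice it to 2 to 3 mm, and remove the wax with two or three changes of xylene. Follow with three changes of fresh absolute ethanol, two of xylene and three of wax, about an hour each, using vacuum for the wax. Re-embed, chill and cut. If that works, do the rest together. Extra wax alone can fix retained xylene, but won't remove leftover water.

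If some centers still tear, try 5 to 6 microns on charged slides. The intact rims are a fallback, though they will bias proliferation and necrosis scores. H&E usually survives reprocessing well, but check immunostains against a pilot block.

Next time, slice to 3 mm, fix for 24 to 48 hours in at least ten volumes of formalin, and book an overnight run.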